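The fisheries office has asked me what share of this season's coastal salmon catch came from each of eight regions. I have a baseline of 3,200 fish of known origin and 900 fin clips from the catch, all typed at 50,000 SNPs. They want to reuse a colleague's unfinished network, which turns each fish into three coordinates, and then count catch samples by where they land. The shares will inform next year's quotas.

Those shares depend on placing unfamiliar fish correctly, so I need to settle how the encoder's training pairs are made. My instinct is to mask calls. Yet that alone could multiply misassignments severalfold, and stronger masking is no remedy. I suspect that truthful leftovers make individuals too easy to identify.

I will rely on unmarked allele changes. Each time I generate a view, I will pick two rates uniformly from 0 to 0.99. The first is each marker's chance of moving one allele step, with heterozygotes going either way evenly. The second governs subsequent masking. Inputs will be one-hot, including missing, and outputs will have unit length.

For views a and p and each different fish n, I will subtract (a+p+2n)/4, divide by the greatest remaining length, and minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]). Each catch sample then takes the majority region of its three closest baseline fish, and I tally the shares.

The benefit is uncertain for weakly separated stocks. Before reporting, I will test withheld mixtures of known composition, with and without flipping, across several seeds.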